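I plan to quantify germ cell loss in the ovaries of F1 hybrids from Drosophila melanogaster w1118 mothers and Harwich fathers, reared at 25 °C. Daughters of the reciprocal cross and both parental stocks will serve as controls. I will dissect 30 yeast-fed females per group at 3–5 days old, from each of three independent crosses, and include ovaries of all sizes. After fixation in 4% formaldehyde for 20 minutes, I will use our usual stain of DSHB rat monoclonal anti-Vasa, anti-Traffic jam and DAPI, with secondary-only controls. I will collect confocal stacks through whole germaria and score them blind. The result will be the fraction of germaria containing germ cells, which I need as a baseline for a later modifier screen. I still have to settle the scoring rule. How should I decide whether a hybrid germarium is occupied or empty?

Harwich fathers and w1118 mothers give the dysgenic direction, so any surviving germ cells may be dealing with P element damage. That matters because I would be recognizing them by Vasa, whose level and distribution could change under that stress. My call depends only on whether Vasa is present, though, so a dimmer or redistributed signal still counts, and dysgenic survivors are routinely identified this way.

What would make a living germ cell invisible to this antibody? In a cross between species, a monoclonal might miss one parent's protein, and I would need to know which allele was expressed in the germarium. Here both parents are D. melanogaster, the species in which this antibody is routinely used. Their relevant difference is the presence of P elements, which gives me no reason to expect an unrecognized Vasa protein.

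So the existing stain is enough. I will identify each germarium from Traffic jam and DAPI, then score it as occupied if any intact nucleus in the stack is surrounded by Vasa-positive cytoplasm, and as empty if none is. Stacks in which Traffic jam also failed will be unscorable, and each staining batch must show clear Vasa in the reciprocal and parental controls. I am confident that the resulting fraction, calculated per female and compared across crosses, will serve for the screen.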